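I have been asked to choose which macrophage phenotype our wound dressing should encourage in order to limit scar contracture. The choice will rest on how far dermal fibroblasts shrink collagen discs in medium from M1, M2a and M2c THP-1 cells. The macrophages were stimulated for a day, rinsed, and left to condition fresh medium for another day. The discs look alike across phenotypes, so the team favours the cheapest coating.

I should retest with reconstructed first-day secretions before choosing a coating. Rinsing discarded the early M1 burst of TNF-α, IL-1β and IL-18, which could explain the similar discs. Raw first-day medium won't settle it, because the stimulants themselves affect compaction.

I'll measure each phenotype's 0–24 hour cytokines and match them with recombinant proteins in fresh medium, leaving out the stimulants. If adding the stimulants back reproduces the original medium's effect, I can compare the stimulant-free mixtures. That ranking can inform the coating choice, though it covers only the factors I included.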